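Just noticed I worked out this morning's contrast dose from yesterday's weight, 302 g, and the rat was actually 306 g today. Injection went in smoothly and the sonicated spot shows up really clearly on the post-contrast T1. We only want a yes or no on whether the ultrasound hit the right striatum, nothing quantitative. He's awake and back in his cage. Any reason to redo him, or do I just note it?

Just note it, as there's no reason to redo him. He got about 98.7% of the intended dose, and a 1.3% shortfall is probably smaller than the error in drawing up the syringe. A 4 g change overnight is also ordinary for a rat that size.

Slightly less contrast couldn't create a false spot or move a real one, so if the enhancement sits in the right striatum, you have your yes.

For the record, you could write: "Contrast dose calculated from previous day's weight (302 g). Actual weight 306 g, giving 98.7% of intended dose. Clear enhancement on post-contrast T1, no repeat needed."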